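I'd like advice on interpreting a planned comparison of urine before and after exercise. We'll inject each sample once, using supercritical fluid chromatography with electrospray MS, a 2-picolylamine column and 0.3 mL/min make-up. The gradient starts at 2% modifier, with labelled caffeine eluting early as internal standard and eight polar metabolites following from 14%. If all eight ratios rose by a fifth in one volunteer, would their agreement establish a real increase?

All eight results rest on a single reference, recorded under conditions that none of the eight shares. When a common denominator dips, everything above it rises in unison, so the agreement is not independent confirmation. Cell biologists face the same arithmetic with an inhibitor that depletes its target protein: the phosphorylated share goes up even if the phosphorylated amount is unchanged.

Your caffeine elutes while the mobile phase is largely CO2. On this column, its area can vary by about 15% between injections there, probably because the spray pulses. Neither make-up solvent nor reproducible retention rules this out. One low reading could produce your whole pattern, which you would then credit to exercise.

Move the start up to about 10%, slightly below what your first metabolite requires, after allowing for gradient delay. Support for that setting is preliminary, so inject spiked urine about six times each at 2% and 10%. Compare the variation in caffeine areas, metabolite areas and ratios, and confirm that early metabolites still separate. Should caffeine run into the solvent front, or the ratios stay noisier than the metabolite areas, use a labelled standard that elutes among the eight.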